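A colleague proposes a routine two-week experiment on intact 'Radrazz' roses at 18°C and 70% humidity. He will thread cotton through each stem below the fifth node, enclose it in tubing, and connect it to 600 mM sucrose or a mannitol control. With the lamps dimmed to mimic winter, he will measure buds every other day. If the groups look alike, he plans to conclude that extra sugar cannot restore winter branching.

The weak point is the wick. In these roses and conditions, sugar at 300 mM or above crystallizes along the cotton as water evaporates, and enclosing it in the usual way does not prevent this. If his groups look alike, he will not know whether the buds ignored the sugar or received too little.

He should feed through the rachis, the central stalk of the leaf at the fifth node. First, he should secure a 1.5 mL tube of solution next to that leaf. He should then take off all the leaflets apart from the pair nearest the stem and put the cut tip straight into the tube. The tube needs refilling so that the tip never emerges. On day seven, he should shorten the stalk by 0.5 cm and return it to the liquid.

The mannitol plants need the same surgery. A 300 mM solution is workable by this route, provided he notes that it is not an osmotic match for his sucrose. Any wick group he retains needs its own control, for which 100 mM mannitol will serve with the same caveat.

He should also make about 3% of the sucrose ¹³C-sucrose and grow extra plants for harvest on days four and eight. Their stem enrichment should be compared with that of plants given water through the rachis. A claim that sugar entered the buds requires sampling the buds as well.

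Is the change sure to work? No. It removes the wick, and 600 mM sucrose does reach the stem this way, at the cost of part of a leaf. However, it has not been shown to deliver more than a wick, and how much the crystals hinder delivery, if at all, is unresolved. Nor does arrival guarantee growth: under low light, sucrose reaches the stem by either route without releasing buds.

I recommend going ahead with rachis feeding, and making any negative conclusion conditional on finding the label in the stem.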